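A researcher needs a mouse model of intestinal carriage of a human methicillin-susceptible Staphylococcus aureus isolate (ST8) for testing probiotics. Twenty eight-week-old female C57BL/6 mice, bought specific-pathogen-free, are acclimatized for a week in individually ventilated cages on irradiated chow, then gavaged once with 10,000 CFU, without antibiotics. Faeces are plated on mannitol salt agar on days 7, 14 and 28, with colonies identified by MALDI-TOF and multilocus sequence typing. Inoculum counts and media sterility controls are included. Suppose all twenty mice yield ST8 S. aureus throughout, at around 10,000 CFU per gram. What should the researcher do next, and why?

The model requires that the bacteria recovered are descendants of the human isolate administered. The observations establish that ST8 S. aureus is shed for four weeks, so the task is to see whether anything else could produce that result.

Simple passage of the inoculum cannot. Gut transit takes hours, and continued shedding from a dose of 10,000 CFU requires multiplication. Coprophagy could help sustain it, but recycling within a cage is part of mouse carriage and would chiefly make the cage the unit for later probiotic trials. Misidentification on mannitol salt agar is excluded by MALDI-TOF, while the sterility controls and irradiated chow make media and food unlikely sources.

The mice themselves remain a possible source. Specific-pathogen-free status covers only a supplier's exclusion list, which often permits S. aureus. Breeding colonies can maintain it for generations, passing it from mother to pups, and a week in ventilated cages would not clear it. No faeces were tested before gavage, and there are no uninoculated animals. Moreover, an intact gut flora usually resists a newcomer, so a small dose of a human strain would be expected to decline or disappear in some mice. Steady carriage in all twenty is also just what an established resident would give. The ST8 match is meaningful support, since many mouse strains belong to other lineages, but seven housekeeping genes cannot distinguish the inoculum from another member of a widespread lineage that can also occur in mice.

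The researcher should therefore sequence the genomes of the inoculum and of faecal isolates from every cage, including early and late samples where stored, before testing probiotics. Differences of only a few nucleotides would confirm colonization by the administered strain, whereas a distinct cluster would indicate another source. Future mice should be cultured before dosing. Successful colonization may well be the answer, but prior carriage is a substantial enough risk that the model should not be called validated until that comparison is made.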